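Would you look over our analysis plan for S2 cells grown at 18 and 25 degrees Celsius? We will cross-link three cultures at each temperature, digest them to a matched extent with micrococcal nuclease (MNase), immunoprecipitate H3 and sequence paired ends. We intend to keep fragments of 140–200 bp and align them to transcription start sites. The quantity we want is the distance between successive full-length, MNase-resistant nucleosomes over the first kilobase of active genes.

Your size window suits this job. It misleads when a promoter trough is read as an absence of histones, because in cross-linked S2 cells many such troughs yield shorter histone-associated fragments after light digestion. You are measuring the spacing of full-length, resistant nucleosomes, which are exactly the particles that the window retains. Take the midpoint of each retained fragment, locate the successive peaks downstream of the start sites, and regress peak position on nucleosome number. The slope is the repeat length. Calculate it for each culture and compare the two temperatures as planned.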